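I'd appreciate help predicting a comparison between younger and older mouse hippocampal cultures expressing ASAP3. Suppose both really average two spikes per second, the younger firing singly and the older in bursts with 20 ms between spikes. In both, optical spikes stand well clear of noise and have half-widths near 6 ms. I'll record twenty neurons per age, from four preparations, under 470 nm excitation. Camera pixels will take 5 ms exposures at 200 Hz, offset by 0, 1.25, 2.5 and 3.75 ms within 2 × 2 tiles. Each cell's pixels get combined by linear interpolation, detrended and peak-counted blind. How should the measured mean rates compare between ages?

Your 5 ms exposure is nearly as long as a spike, which raises the question of whether spikes could be missed or merged within bursts. However, back-to-back exposures collect light continuously, and the staggered pixels provide a sample every 1.25 ms, so no spike falls into a gap. Exposure and interpolation will lower the peaks somewhat and broaden them from 6 ms to roughly 8–9 ms. That still leaves a deep trough between spikes 20 ms apart, and your peaks stand well clear of noise. Burst spikes will therefore be counted individually, and both ages should measure about two spikes per second, differing only by sampling variation among cells and preparations.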